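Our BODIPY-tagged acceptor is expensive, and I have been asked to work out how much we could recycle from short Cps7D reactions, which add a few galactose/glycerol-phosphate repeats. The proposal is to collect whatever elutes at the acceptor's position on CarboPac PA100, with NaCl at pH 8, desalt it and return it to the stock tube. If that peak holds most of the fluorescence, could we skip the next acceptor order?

The saving depends on that peak being unreacted acceptor, and its position cannot tell me that. In this system galactose pulls a short acceptor earlier and glycerol-phosphate pushes it back, so it can gain at least five complete repeats and hardly move. I could be pouring product into our stock, and every later reaction would start from a mixture.

I need PAGE before I do any budgeting. I will load a 25% gel with the reaction, the desalted fraction, fresh acceptor and a reaction made without acceptor, starting with 10 µl of each plus 10 µl of 2 M sucrose. Then I will stain with Alcian blue/silver. That last lane matters because the enzyme also makes untagged polymer from scratch, which stains too.

Products absent from both control lanes mean extension. I won't assign repeat numbers, since the gel's resolution at one to five repeats isn't established.

For now the order stands and the recovered material gets its own tube. Any fraction containing acceptor-dependent products will be labelled as extended and left out of the savings estimate.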